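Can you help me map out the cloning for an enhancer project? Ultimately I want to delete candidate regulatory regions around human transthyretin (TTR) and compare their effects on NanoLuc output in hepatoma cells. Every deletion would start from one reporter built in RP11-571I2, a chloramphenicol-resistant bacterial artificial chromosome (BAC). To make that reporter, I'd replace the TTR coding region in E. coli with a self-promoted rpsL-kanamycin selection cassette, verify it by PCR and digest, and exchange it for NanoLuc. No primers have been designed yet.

In RP11-571I2, replacing TTR's coding region with rpsL-kanamycin gives stable E. coli clones when the design opposes the gene, whereas a design that follows the gene fails. Simply matching the gene's arrow could therefore hold up your whole deletion series.

Design the first PCR product so that the 50 bases upstream of the start codon adjoin the cassette's kanamycin end, and the 50 downstream of the stop codon adjoin its promoter end. Electroporate it into induced cells and select with kanamycin and chloramphenicol. Identify colonies with both junctions correct, then transfer their BACs into streptomycin-resistant DH10 to leave unmodified copies behind. Regrown cells should be streptomycin-sensitive and give the predicted pulsed-field restriction pattern.

Restore recombination functions and bring in NanoLuc, running with TTR, under streptomycin and chloramphenicol selection. Retransform, digest again, and sequence the insert and junctions before starting deletions.

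The scientist replies, "How much can I count on that, and what if I still get nothing?"

It is a working recipe for this TTR replacement, but that assurance stops short of your enhancer sites. If the coding-region step fails, run a target known to work and check induction, primer design and BAC integrity. At each enhancer, build both orientations and use one that passes the junction and regrowth checks.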